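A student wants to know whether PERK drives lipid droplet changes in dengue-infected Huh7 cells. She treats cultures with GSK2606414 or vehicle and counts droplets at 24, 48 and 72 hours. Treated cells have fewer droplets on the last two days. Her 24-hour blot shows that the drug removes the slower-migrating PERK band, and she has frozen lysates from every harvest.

**1. The usual validation checks only PERK and its targets, leaving the other sensors untested. Why does that matter?**

IRE1α phosphorylation can fall too. In Zika-infected A549 cells, expect this drug to spare it at 24 hours but partly lower it at 48 and 72. That evidence is narrow, so she must establish the direction and timing for dengue herself.

**2. What should she measure?**

She should blot PERK, phospho-IRE1α, total IRE1α and a loading control at every harvest, in mock and infected cells with and without drug. With R as phosphorylated over total signal, percent inhibition is 100 × (1 − R with drug / R with vehicle). She needs a paired test on log ratios from at least three independent experiments. ATF4 and spliced XBP1 cannot substitute, because they can fade while the sensors stay phosphorylated.

**3. What if both sensors are affected?**

She should titrate at an affected time, reading both. A selective dose may not exist. In that case, she reports both effects and retests the droplet phenotype with PERK depletion.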